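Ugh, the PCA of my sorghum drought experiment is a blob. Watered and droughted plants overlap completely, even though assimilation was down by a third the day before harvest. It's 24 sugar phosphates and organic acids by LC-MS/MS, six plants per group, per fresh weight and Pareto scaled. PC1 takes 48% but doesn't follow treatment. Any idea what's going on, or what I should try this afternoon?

My best bet is that a few big pools are running the PCA. Pareto scaling still favours abundant compounds, and sorghum's malate and aconitate can swamp the sugar phosphates. Next most likely are variation in extraction and variation in light at harvest. The PC1 loadings should separate these, so I'd work in this order.

1. Plot the loadings. If two or three acids dominate, log-transform, autoscale and rerun, looking as far as PC4. If one plant drives the axis, check its weight and peak integration.

2. If nearly everything still loads in the same direction, suspect weighing, extraction or instrument drift. Plot scores against sample mass, batch, injection order and internal standard area. Correct with your standards or pooled QCs, or try median normalisation, remembering that it also removes any real overall shift.

3. If RuBP, FBP, SBP and triose phosphates dominate, colour the scores by harvest order and bench position. Seconds of shade or a brief thaw can erase a treatment difference. You can include harvest time as a covariate, but a poor quench needs new samples.

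4. Check water content. Droughted leaves have more dry matter per gram fresh weight, which can hide a fall in pools. Going from 80% to 75% water inflates values by a quarter. Convert to dry weight or area if you can, or dry some weighed leftover powder overnight.

5. Plot each metabolite with all twelve points showing, and calculate fold changes with confidence intervals, using Welch's tests on logs with FDR correction. Add ratios such as 3PGA:DHAP and FBP:F6P, which cancel the weight basis. A few real responses can easily hide in a PCA. Skip PLS-DA, which will happily separate noise with six per group.

If it's still flat, the result may be real, since flux can fall by a third with little change in pools. Check that nobody watered before harvest, then next time freeze-clamp ten or so plants per group in the light, straight after measuring gas exchange.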